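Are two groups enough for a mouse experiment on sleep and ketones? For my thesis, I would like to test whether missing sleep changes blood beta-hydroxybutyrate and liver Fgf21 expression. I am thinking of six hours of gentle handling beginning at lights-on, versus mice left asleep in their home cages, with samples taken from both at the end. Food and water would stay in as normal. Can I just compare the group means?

Two freely fed groups are standard, but they can make a nutritional response look like a sleep response. Even beside food, handled mice can end up around 5% lighter, eating little extra. This varies across labs, and intake sometimes more than doubles, so weigh your mice and their food in a trial run.

If they overeat, match intake and reweigh. If they get lighter, add sleepers fasted to equal weight loss, or supplement extra deprived mice and their own sleeping controls. Neither fix is proven, but start with the fasted group, verify that it sleeps, and sample before refeeding.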